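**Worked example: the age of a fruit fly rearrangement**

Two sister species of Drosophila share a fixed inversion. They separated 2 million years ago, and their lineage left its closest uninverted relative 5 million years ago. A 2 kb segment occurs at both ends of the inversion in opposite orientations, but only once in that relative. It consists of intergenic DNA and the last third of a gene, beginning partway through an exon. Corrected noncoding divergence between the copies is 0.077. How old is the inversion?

Divergence between copies measures the time since duplication, so it dates an inversion only when the two arose together. It overshoots when an inversion separates older tandem duplicates, a history suggested by complete genes at both ends. Here the segment starts in mid-exon and runs into intergenic DNA, just the sort of arbitrary piece copied during repair of staggered breaks. The ordinary calculation therefore applies. With a neutral rate of 0.011 per site per million years, T = K/(2r) = 0.077/0.022 = 3.5 million years, comfortably within the species interval of 2 to 5 million.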